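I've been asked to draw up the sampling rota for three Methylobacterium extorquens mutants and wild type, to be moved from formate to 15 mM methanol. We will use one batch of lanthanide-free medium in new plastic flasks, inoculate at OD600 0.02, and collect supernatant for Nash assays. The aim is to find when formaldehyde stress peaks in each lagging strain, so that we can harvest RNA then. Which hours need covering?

Stray lanthanides would be the first worry, but a shared medium and new plastic should keep the strains comparable.

What bothers me is that we would be timing an event within the cells by watching their surroundings. Whatever appears out there has had to escape first, so its level depends on ease of escape as well as on how much the cells contain.

I could therefore build the rota around a large Nash peak from a mutant that has no excess inside at all, and we would label its RNA a formaldehyde stress response. That is a real possibility in this species: a lagging strain can put out several times as much as wild type, yet keep a normal pool and stay viable. Even where buildup is real, the internal peak can come hours before the external one, so we might harvest late.

The rota has to rest on internal measurements. I'll raise the inoculum to OD600 0.2, since stalled cultures won't otherwise supply enough cells, and book someone every two to three hours throughout the lag. Wild type gets the same coverage because it also spikes briefly.

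At each visit we'll record OD600, plate dilutions, and promptly pellet 5 mL, saving all the supernatant. The pellet goes into a small, recorded volume of Tris-saline for five one-minute rounds of bead-beating, each followed by two minutes on ice. We'll assay the cleared lysate with Purpald and convert to concentration per cell volume. I'll schedule the RNA harvests for when that value peaks above wild type's, noting whether colony counts fall with it.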